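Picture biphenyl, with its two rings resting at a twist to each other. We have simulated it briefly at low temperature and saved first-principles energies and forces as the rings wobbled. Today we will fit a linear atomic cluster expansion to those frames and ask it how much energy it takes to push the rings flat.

Your answer depends on where you put zero. Choose the training mean, and you have declared a cloud of loose atoms as stable as biphenyl. That changes the fitted surface's shape, so flattening the rings may wrongly run downhill, although nothing breaks.

Instead, calculate each element as a lone atom in its ground spin state, at the same level of theory. Lock the one-body terms to those values and fit the remaining binding energy, uncentered and with no intercept, alongside the forces. Expect a marginally worse test score. Remember, your test frames only wobble too.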